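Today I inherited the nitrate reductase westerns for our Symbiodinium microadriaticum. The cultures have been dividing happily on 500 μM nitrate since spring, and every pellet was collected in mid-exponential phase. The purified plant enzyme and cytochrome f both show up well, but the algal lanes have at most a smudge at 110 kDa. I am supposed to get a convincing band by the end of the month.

First I will starve three cultures of nitrogen for four days, then give them 500 μM nitrate without ammonium. The enzyme builds up when starved cells meet nitrate again, whereas steadily fed cells can assimilate nitrate with barely detectable amounts. Those smudges need not mean a faulty blot.

I will keep the flasks at about 150 μmol photons per square metre per second, harvest three and six hours after resupply, and extract promptly. Replete and starved samples go alongside. If there is no repeatable rise, I will pilot other timings.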